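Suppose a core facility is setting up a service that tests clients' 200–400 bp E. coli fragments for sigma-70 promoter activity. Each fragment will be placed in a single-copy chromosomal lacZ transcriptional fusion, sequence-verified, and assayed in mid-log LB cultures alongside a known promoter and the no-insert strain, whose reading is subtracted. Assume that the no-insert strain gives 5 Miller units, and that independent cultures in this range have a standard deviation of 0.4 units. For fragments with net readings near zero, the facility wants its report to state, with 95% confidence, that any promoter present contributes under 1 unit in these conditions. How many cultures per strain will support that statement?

With n cultures per strain, the net reading has a standard error of 0.4 × √(2/n). Three cultures give 0.33 units, so a net reading of zero has a one-sided 95% upper limit of about 0.54, taking the standard deviation as known. Triplicates therefore suffice to bound the difference between strains below 1 unit whenever the observed difference is under about 0.46.

That difference equals the promoter's contribution only if the 5 units of background remain the same after the fragment is inserted. For a promoter giving hundreds of units, a small shift in background is immaterial. Here, a shift of just 20% equals the entire limit being claimed.

Single-copy integration and sequence verification dispose of copy-number variation and cloning errors, and any optical or reagent background should be shared by both strains. However, background in a lacZ fusion can also come from transcription entering from upstream, which must now cross the insert. An arbitrary 200–400 bp fragment may contain an intrinsic terminator, permit Rho-dependent termination, or change the stability of the message. A fragment that lowers background from 5 units to 2 while contributing 3 from its own promoter would read zero net, despite having three times the stated limit. The known promoter cannot reveal this, because the effect is specific to each insert, and further cultures would only measure the same misleading zero more precisely.

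Without knowing how much background survives in each construct, the defensible ceiling on promoter contribution is roughly the total reading, a little over 5 units. Lowering that ceiling to 1 would take a much quieter reporter, whose unsubtracted signal could itself be bounded below 1 unit.

No number of cultures will therefore support the proposed statement, which risks excluding real weak promoters. The facility should use three cultures per strain and report, where the confidence limit allows, that the fragment raises reporter activity by less than 1 unit over the no-insert strain.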